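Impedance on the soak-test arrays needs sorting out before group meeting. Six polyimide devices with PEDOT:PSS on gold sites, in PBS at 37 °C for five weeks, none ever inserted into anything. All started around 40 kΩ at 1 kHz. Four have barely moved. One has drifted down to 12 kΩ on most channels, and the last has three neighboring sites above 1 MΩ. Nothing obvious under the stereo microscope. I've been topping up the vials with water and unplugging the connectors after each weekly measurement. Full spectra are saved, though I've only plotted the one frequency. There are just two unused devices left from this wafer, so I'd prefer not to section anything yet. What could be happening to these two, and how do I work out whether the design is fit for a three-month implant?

My best bet is leaking insulation on the 12 kΩ device and bad connector contacts on the other. Both could be outside the implanted portion, so don't section anything yet.

A drop across most channels suggests salt or moisture at the connector, or saline creeping between the polyimide layers. Concentrated PBS is less likely given your top-ups, and fresh PBS will settle that. Rinse the connector with deionized water, dry it thoroughly, and remeasure. Then measure resistance between neighboring channels at low voltage, with the shank rinsed and out of the bath. Leakage that disappears on drying only the connector calls for better potting. If impedance instead drops as you immerse more cable, suspect pinholes or delamination, which need better adhesion or insulation.

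For the three high sites, check whether they also use neighboring pins, then clean, reseat and swap the cable. If that fails, probe the pads directly to bypass the connector and bonds. A remaining fault suggests cracked traces or lost PEDOT:PSS, so inspect at 20 to 50× in reflected light.

Before the meeting, overlay magnitude and phase for every week. A leak lowers low-frequency impedance and makes the phase more resistive. An open circuit jumps suddenly and resembles the disconnected cable's spectrum. Coating loss raises low-frequency impedance while the high-frequency end changes little, and cyclic voltammetry would confirm reduced charge storage.

For now, report four of six stable at five weeks, with three-month suitability unproven. Continue to at least 13 weeks in sealed vials, with connectors left mated and strain relieved. Moving two healthy devices to 57 °C gives roughly fourfold aging by rule of thumb, though heat can introduce new failures. Set pass criteria now, such as 90% of sites within twofold of baseline and no channel leakage. Use one spare for gel insertion followed by soaking, and keep the other as a reference. Connector faults mean fixing the packaging, whereas delamination means fixing fabrication before a pilot implant.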